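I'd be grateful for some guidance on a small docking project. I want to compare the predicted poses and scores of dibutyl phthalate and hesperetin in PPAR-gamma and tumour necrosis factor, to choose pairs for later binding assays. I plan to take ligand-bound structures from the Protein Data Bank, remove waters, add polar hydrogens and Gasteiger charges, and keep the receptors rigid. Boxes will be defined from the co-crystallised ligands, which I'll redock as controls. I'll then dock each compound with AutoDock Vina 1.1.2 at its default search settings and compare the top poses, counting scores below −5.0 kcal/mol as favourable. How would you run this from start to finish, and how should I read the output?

Receptor preparation deserves the most care with TNF, because its usual small-molecule pockets lie between subunits. Keeping only one chain would remove much of the site. Retaining every chain that contacts the crystal ligand avoids this, and your redocking should expose a mistake.

Search depth is a smaller concern. Dibutyl phthalate has about ten rotatable bonds and PPAR-gamma has a roomy cavity, so several poses may score alike. Default exhaustiveness is usually adequate for a molecule this size in a focused box, and it only needs raising if different seeds disagree appreciably.

Score interpretation matters more. Ordinary molecules of this size readily pass −5.0 kcal/mol, and Vina's error is roughly 2–3 kcal/mol. It also penalises flexibility, which favours hesperetin. That limits claims about affinity, but still allows a tentative shortlist for assays.

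I would go ahead using well-resolved human structures, such as 2PRG for PPAR-gamma and 2AZ5 for TNF, keeping the ligand-binding dimer in the latter. Record the boxes, remove ligands and waters, repair missing pocket atoms and prepare PDBQT files. Gasteiger charges are harmless, although Vina ignores them. Build and minimise neutral dibutyl phthalate and (S)-hesperetin, adding the R form if you will assay the racemate. Redock each crystal ligand from a fresh conformer, aiming for a top pose within 2 Å, then dock all four pairs with several recorded seeds.

Expect all four to pass your cutoff, with rough scores of −7 to −9 for hesperetin and −5.5 to −7 for the phthalate, so passing alone won't establish binding. Compare within each protein, alongside its redocked ligand, and treat gaps under about 1 kcal/mol as ties. Favour recurring, well-buried poses with sensible contacts, such as those near Ser289, His323, His449 and Tyr473 or Ser342 in PPAR-gamma, and Tyr59, Tyr119 and Tyr151 in TNF. Use that combined evidence to order the binding assays.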